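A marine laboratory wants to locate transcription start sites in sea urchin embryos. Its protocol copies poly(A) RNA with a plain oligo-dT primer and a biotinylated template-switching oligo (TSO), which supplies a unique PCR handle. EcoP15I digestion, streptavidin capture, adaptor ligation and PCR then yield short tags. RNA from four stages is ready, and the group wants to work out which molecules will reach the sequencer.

A fragment needs biotin for capture and the TSO handle for amplification. If reverse transcriptase copies the oligo-dT primer to its free 5′ end and switches templates, that byproduct acquires both. A bulky end should obstruct this, so order the primer with 5′ biotin-TEG, as well as the TSO. Poly(A)-end fragments will then bind the beads, but without the handle they should not amplify exponentially.

The modification suppresses primer-containing byproducts, although evidence is thin and this mechanism is untested. Check by counting primer matches, in both orientations, among unfiltered pilot reads.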